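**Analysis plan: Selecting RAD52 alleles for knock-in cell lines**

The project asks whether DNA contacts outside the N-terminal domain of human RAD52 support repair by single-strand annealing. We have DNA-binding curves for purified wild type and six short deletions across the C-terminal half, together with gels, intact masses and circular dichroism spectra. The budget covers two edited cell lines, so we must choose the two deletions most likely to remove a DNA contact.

The usual approach would select the two largest Kd increases, but that could simply select the preparations richest in closed rings. C-terminal deletions can shift RAD52 from open to closed rings, which can bind ssDNA some tenfold more weakly and lack RPA stimulation. Our quality data cannot reveal this shift. Few deletions have been characterized, and not every laboratory finds open rings, so we will inspect all seven preparations.

1. Each will undergo high-resolution cation exchange in 25 mM HEPES pH 7.0 with reductant, across 0.2–0.6 M NaCl. Electron microscopy class averages will verify peak identities, with open rings expected first.
2. Where both forms occur, Gaussian heights A and widths σ will give the open fraction, A₁σ₁/(A₁σ₁ + A₂σ₂).
3. We will separate them with a five-column-volume hold at the first peak, gel-filter each pool, and remeasure binding at equal concentrations of matching rings, ideally open ones counted as ten subunits.

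Only deletions that remain defective, and whose segments bind DNA in a direct test, will advance to editing. A shifted ratio alone will not qualify, since closed rings may reflect overexpression.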